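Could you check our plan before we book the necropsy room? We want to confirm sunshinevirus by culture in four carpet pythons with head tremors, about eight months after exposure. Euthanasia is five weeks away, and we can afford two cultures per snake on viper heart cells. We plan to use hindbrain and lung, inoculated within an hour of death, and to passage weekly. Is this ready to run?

Most people would worry about virus decaying after death, but your one-hour turnaround makes that unlikely. My concern is that you are choosing specimens by where the disease shows. Damage records what an infection has done, whereas culture needs something infectious to be there now. Months in, the two can separate, possibly because some injury comes from the immune response.

In long-infected pythons, the brain has the most consistent lesions, yet both brain and lung are poor sources of culturable sunshinevirus. You could spend all eight cultures and confirm nothing. The evidence is thin, but oral-cloacal swabs do best, followed by liver and kidney.

Use your five weeks to collect weekly combined oral-cloacal swabs into buffered saline, freezing a portion of each. Retrieve any older swabs too, since loads tend to be lower after about seven months. Rank them by qPCR and give each snake's first culture to its strongest swab. Vortex, clarify, filter at 0.45 µm, and use medium with antibacterial and antifungal agents. Send brain and lung for histology, and give the second culture to pooled, homogenised and clarified liver and kidney.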